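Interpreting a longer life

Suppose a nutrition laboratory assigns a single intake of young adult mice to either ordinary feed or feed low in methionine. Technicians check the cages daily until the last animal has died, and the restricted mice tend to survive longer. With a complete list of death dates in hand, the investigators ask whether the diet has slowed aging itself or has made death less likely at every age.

The natural first move is to fit the Gompertz law, h(t) = a·exp(bt), and see which parameter responds. Unfortunately, the estimates are coupled: extra early deaths raise a and flatten b. Another intake may therefore reproduce the benefit but overturn a highly significant split. How often this happens is unknown.

The investigators should publish survival curves and a Cox hazard ratio, treating both parameters as descriptive. They should then repeat the experiment independently, fit it separately, and classify the diet only if the parameter changes agree in direction and size.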